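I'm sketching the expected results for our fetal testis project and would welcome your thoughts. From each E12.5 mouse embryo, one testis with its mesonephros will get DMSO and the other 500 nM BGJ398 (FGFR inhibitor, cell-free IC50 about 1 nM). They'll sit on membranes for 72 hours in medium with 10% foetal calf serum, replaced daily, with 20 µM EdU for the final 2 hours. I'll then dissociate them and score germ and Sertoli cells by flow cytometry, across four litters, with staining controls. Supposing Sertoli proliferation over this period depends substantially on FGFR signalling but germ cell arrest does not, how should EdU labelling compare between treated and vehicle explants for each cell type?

I'll start with a Sertoli cell in the treated testis and ask whether it actually sees enough drug. Serum binding and competition from cellular ATP will make BGJ398 less potent than its cell-free IC50 suggests, but 500 nM is about 500 times that value. The explant is tiny, the compound should permeate it within hours, and each daily change renews the supply. Even if only a tenth were free, I'd expect substantial inhibition through to the EdU pulse. The cell also committed to its fate before E12.5, so it should remain a recognisable Sertoli cell while cycling less.

Next I'll follow a germ cell. It starts out dividing, then enters arrest at around E13.5–E14.5. Could culture delay that enough to matter? The pulse comes at roughly the equivalent of E15.5, so a modest lag would leave only a few stragglers labelled. Control Sertoli cells should still be proliferating then, giving room to see a fall.

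I therefore expect a clearly lower EdU-positive fraction of Sertoli cells with BGJ398 than in the paired DMSO testes, though probably not zero. Germ cell labelling should be very low in both, with little or no difference.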